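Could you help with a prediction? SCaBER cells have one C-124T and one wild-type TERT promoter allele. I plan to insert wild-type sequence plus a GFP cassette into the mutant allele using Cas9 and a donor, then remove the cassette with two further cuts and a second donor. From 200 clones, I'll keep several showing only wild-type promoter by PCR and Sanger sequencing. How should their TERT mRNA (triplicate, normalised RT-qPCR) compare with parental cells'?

I start with what the mutation does. C-124T creates an ETS site that recruits GABP, and the mutant allele usually supplies most of the TERT transcript. Reverting it should remove that boost without necessarily waking the wild-type allele.

What else does Cas9 do here? Two rounds of cutting can delete a primer site, remove the promoter or cause loss of heterozygosity. A lost mutant allele, or one retaining a cassette that prevents amplification, would read as pure wild type because only the other allele amplifies. Sorting for GFP loss also enriches deletions and silenced cassettes. This could plausibly affect some of your clones. It would generally lower TERT too, so it threatens the size and attribution of the effect more than its direction.

The donors and cassette could also leave marks. The cassette brings its own promoter and may disturb local chromatin, while guide-blocking substitutions could alter nearby transcription factor sites. With clean excision and substitutions kept away from those sites, I expect this to matter less than losing GABP binding.

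Then I consider sorting and expansion, which favour cells that keep dividing and so may retain some telomerase. That could soften the drop, but full compensation across several independent clones seems unlikely. Extraction and reverse transcription should treat edited and parental RNA alike, provided the primers span an exon junction.

I therefore expect TERT mRNA to be clearly lower than in parental cells, as a rough estimate half the parental level or less, with variation between clones and probably some detectable transcript remaining. Before attributing the drop to the single base, I would confirm parental promoter copy number by digital PCR and use long-range sequencing across a linked heterozygous variant to show that both alleles remain. Clones taken through the same editing but retaining C-124T would make the best comparison.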